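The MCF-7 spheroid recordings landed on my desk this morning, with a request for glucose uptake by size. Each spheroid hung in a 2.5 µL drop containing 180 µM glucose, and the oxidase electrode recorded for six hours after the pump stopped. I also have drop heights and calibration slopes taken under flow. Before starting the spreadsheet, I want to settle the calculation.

Those slopes could hide uptake, because the electrode really reads peroxide, which nothing was flushing out. I'll trust them only if an enzyme-free electrode shows little signal and spheroid-free drops read properly, evaporation considered.

If peroxide matters, I'll measure its clearance constant kP alone, scale background-subtracted currents by fractional volume, and fit a·exp(−kP·t) + c·exp(−kt). Uptake then equals (k − kE)·exp(−kt) times the starting glucose amount. For our enzyme layer, if thin, kE ≈ slope/(Faraday's constant × starting volume). The approach remains lightly tested, so I'll also assay leftover glucose.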